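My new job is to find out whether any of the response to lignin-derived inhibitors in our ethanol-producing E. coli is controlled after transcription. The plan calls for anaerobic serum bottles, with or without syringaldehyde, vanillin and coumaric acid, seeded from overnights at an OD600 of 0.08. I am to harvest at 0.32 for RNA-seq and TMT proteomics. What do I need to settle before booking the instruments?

Going from 0.08 to 0.32 is two doublings, so a quarter of my harvest will be inoculum biomass. Its mRNA will be long gone, but most of its protein will remain.

That matters for frmA and sulfur assimilation genes. Their transcripts rise early with inhibitors, while the proteins sit high in both conditions. In stationary phase, untreated cells are the stronger expressers, and the control presumably gets its early supply from the overnight. Simply listing mismatches won't answer my question.

I need another harvest above 0.40, past fivefold growth, with the growth phase noted. Agreement is better there overall, though sulfur assimilation stays out of step. TMT squeezes ratios, so I'll standardize RNA and protein log ratios separately and look at abundances too.

I'll also run a targeted FrmA assay on both inocula, then compare early RNA and protein after seeding from overnights and from prolonged exponential precultures. Changing our routine requires both an FrmA-rich control overnight and a gap that closes.

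I'm booking harvests at 0.32 and 0.64, freezing both inocula, and calling nothing post-transcriptional from the first harvest alone.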